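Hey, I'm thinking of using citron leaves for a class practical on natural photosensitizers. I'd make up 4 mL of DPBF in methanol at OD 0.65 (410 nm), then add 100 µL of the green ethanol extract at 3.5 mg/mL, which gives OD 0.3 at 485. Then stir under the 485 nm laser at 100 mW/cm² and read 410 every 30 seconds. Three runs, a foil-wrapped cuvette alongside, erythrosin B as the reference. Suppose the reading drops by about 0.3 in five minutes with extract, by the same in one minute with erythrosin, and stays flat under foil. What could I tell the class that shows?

Let's ask what else could lower the 410 reading, given that the foil rules out a dark reaction. Could the laser bleach DPBF directly? DPBF is very light-sensitive within its absorption band, but that has almost ended by 485 nm, whereas our extract absorbs about half the beam. Direct bleaching should be a small background, which an illuminated DPBF-only cuvette will show.

Could the extract itself be fading? Its chlorophylls absorb strongly at 410, so we should blank against extract and check that the total absorbance is within the instrument's range. But losing 0.3 would mean destroying a substantial share of the pigment, and chlorophylls typically make many singlet oxygen molecules before bleaching, while DPBF traps them efficiently. An illuminated extract-only cuvette should therefore change little.

We can tell the class that the extract acts as a photosensitizer, consuming nearly half the DPBF in five minutes, most likely through singlet oxygen made by chlorophyll-type pigments. Erythrosin produces the same loss about five times faster under these conditions. That compares the two solutions, and becomes a rough comparison of quantum yields only if we match their absorbance at 485 nm and use initial slopes.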